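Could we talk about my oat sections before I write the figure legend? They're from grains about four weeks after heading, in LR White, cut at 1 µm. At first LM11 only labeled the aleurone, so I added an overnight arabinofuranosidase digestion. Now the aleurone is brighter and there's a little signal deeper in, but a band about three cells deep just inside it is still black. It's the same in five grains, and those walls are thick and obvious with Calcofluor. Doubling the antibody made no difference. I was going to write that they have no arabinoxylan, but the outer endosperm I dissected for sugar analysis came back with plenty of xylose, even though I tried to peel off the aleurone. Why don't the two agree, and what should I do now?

My best bet is that arabinoxylan is present but needs alkali to unmask it. In oat at this age, the layers beneath the aleurone can stay blank after arabinofuranosidase yet label strongly after NaOH, probably because acetyl groups block LM11. Neither arabinofuranosidase nor extra antibody would clear them, whereas sugar analysis detects the xylose regardless.

There are other reasonable explanations. Mixed-linkage glucan, abundant in oat subaleurone, can also mask xylan, and many arabinofuranosidases leave doubly substituted xylose untouched. Or these walls may contain little, with your xylose coming from adhering aleurone, which is rich in arabinoxylan and hard to peel away. Xyloglucan can contribute some too.

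I'd sort this out on neighboring sections, using coated slides in a humid chamber:

1. Swell the walls with 2 M urea for 30 minutes, then wash in PBS.
2. Compare buffer alone, arabinofuranosidase and NaOH. Start with 0.1 M NaOH for 30 to 60 minutes at room temperature, going milder if sections lift. Wash in PBS until neutral.
3. Block, label with your original LM11 dilution and image at matched settings, including a treated no-primary control. If the band appears, base your map on the NaOH sections.
4. Confirm any new signal by checking that xylanase treatment between unmasking and labeling removes it.

If the band stays black, try lichenase at about 10 to 20 U/mL in 20 mM sodium phosphate, pH 6.5, for two hours at 40°C, alone and followed by an arabinofuranosidase that acts on doubly substituted xylose. Rinse between enzymes. Check the digestion with the mixed-linkage glucan antibody BG1, extending it overnight if labeling remains strong. Calcofluor will probably fade too, so take brightfield images to locate the band. Also inspect some dissected endosperm under UV, where leftover aleurone walls fluoresce blue.

I wouldn't write that arabinoxylan is absent, and I'd try NaOH before finalizing the legend. For now, it could read: "After arabinofuranosidase treatment, LM11 labeled aleurone walls strongly and inner endosperm walls weakly. No labeling was detected in about three layers beneath the aleurone under these conditions (five grains)." If NaOH works, describe the band as "labeled after alkali treatment." Alkali also cleaves ferulate esters and loosens walls, so new signal wouldn't prove acetylation.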